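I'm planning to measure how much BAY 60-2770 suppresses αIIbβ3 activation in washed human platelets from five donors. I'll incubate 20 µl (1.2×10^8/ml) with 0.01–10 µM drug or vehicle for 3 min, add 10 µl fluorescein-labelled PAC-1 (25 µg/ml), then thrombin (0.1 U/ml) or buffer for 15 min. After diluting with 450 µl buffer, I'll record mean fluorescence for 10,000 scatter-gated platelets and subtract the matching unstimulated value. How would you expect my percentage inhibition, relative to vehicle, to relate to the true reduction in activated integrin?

I first wonder about nonspecific sticking, because subtracting unstimulated fluorescence removes only the background that thrombin leaves unchanged. Any extra sticking would have to be a sizeable fraction of the stimulated signal to matter. PAC-1 is strongly selective for activated αIIbβ3, and thrombin at 0.1 U/ml should give a large specific response, so I expect little error. Matching each drug concentration to its own unstimulated sample also covers changes in resting background. An eptifibatide-blocked tube would confirm the floor.

Next I ask whether the antibody runs out. There is 0.25 µg of IgM, roughly 1.7×10^11 molecules, for 2.4×10^6 platelets, or about 70,000 each. If a fully activated platelet binds roughly 10,000 to 20,000 of these bulky molecules, most remain free. Depletion could trim the vehicle signal slightly, but binding should stay approximately proportional to available sites even without saturation.

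I therefore expect the percentage inhibition to track the true reduction in activated integrin reasonably closely, with at most a modest underestimate. I would read the diluted samples at a consistent, short interval and report the result as inhibition of thrombin-induced PAC-1 binding at 15 minutes.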